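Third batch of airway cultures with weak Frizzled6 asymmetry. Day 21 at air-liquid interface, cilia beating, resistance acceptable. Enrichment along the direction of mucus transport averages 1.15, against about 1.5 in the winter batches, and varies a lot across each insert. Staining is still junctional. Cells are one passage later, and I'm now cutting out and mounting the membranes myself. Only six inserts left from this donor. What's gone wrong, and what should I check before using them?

My best bet is the mounting, since beating cilia, acceptable resistance and junctional staining suggest reasonably healthy cultures. Check these in order.

- You may be losing the transport axis. A rotated membrane, or one axis applied to swirling flow, pulls enrichment towards 1. Rescore old and new images in small patches, each along its own best axis. If both batches are similar, local polarity is intact.
- The membrane may be wrinkled or squashed. Look at XZ views and check whether weak areas coincide with tilt or cut edges. Fix and stain in the insert, cut with a fresh blade, mount cells up with a spacer and image centrally.
- The later passage may polarise more slowly. Suspect this if flat areas remain weak along their own axis, especially with fewer ciliated cells than in winter.

Before sacrificing anything, wash off the mucus with warm PBS for ten minutes and film fluorescent beads on all six inserts, marking each rim for orientation. Then fix one, notch it at the mark and halve it, mounting one half yourself and giving the other to whoever mounted the winter batches. Compare Frizzled6 with local flow.

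If both halves are weak, grow the other five to day 28 to 35 and retest one. If that fails, return to earlier-passage cells.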